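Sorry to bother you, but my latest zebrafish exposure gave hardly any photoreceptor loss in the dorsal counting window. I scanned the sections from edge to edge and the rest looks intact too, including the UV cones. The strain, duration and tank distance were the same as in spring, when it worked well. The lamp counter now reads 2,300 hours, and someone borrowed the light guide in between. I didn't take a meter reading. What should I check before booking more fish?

Measure the light at the tank position first, because low output is much the likeliest cause. UV cones are usually among the most vulnerable in this kind of exposure, so their survival suggests a substantially reduced dose.

The lamp is my first suspect, as 2,300 hours is around or beyond the rated life of many metal halide bulbs. The guide is a close second and quicker to check. With the lamp off and cool, make sure it is the same guide, fully seated, with clean ends and no kinks. Check the iris, intensity setting and filters too.

Wearing UV eye protection, take readings after warm-up as found, after reseating, and with a known good guide. Recovery at either step identifies the fault. If output stays low, replace the bulb, which I'd also do if you have no spring reading to compare with. A lux meter can miss UV loss, so borrow a power meter that covers UV and violet if possible.

If output is fine, check for changes in dark adaptation, water clarity or the vessel, especially a plastic lid that blocks UV.

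Then expose two or three fish and confirm loss at your usual time point before booking a cohort. Record that reading as your benchmark and meter before every run.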